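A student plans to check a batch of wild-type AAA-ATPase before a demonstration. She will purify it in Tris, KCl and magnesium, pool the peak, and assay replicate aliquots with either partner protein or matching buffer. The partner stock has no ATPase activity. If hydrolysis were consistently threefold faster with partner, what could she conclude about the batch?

**Model answer:** The comparison rests on one preparation condition. That can distort a contest between different candidates, because some will be nearer their optimum than others. Among AAA-ATPase variants, nucleotide-free purification can suggest a false loss of function or disguise a defect, even with ATP added shortly before measurement. Variants therefore need purifying both with and without ADP.

Such bias requires proteins that respond differently to purification. Here every aliquot comes from one pool, with the same sequence and history, and the claim concerns only that pool. No second purification is needed. She can conclude that the partner stock stimulates this batch threefold under her assay conditions, and report both rates with their ratio.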